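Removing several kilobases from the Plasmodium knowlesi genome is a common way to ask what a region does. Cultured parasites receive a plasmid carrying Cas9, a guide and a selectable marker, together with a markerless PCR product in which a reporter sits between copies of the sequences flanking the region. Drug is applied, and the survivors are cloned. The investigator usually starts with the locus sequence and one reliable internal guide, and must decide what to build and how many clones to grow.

For deletions up to about 10 kb, keep the single guide, place each homology arm within 5 kb of the cut, and make both arms at least 800 bp long.

Experience in other organisms suggests adding a second guide or screening hundreds of clones. In P. knowlesi, however, the edited fraction declines only gradually with distance. The likely reason is that the parasite lacks canonical end joining, so cut cells generally use the donor or die.

Arm length matters most far from the cut. Beside it, either 400 or 800 bp should leave roughly three quarters of survivors edited. At 5 kb, expect about one in seven with the shorter arms and half with the longer. These estimates rest on little evidence, and greater distances are untested.

Allow two to three weeks for recovery, then measure the reporter-positive fraction, p. Screen at least ln(0.05)/ln(1 − p) clones for a 95% chance of one positive; 8-12 usually leaves spares. Confirm both junctions and loss of the deleted sequence in each clone you keep.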